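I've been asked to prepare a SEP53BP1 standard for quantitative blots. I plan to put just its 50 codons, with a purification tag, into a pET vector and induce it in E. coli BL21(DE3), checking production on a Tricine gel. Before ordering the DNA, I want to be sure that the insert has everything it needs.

I remember that this ORF alone gives mRNA but no detectable protein from a plasmid in HEK293T cells, where I would add its native leader with the upstream AUGs mutated. My host, though, is E. coli. Its ribosomes will initiate at the vector's ribosome-binding site, with no cap-dependent scanning or nuclear processing involved. Inserting the human leader would only separate that site from my start codon. I'll clone the tagged ORF alone at the vector's normal spacing, induce as usual and compare induced and uninduced samples on the gel.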